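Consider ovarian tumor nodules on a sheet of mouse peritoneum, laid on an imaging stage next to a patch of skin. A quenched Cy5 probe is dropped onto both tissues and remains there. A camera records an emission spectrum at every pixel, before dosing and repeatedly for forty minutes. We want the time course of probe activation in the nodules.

Light from independent sources adds approximately linearly. Since quenching is incomplete, a pixel contains four sources: activated probe A, intact probe U, tissue T and stage S. Thus

I(λ,t) = a(t)A(λ) + u(t)U(λ) + b(t)T(λ) + s(t)S(λ).

If we omit U, its resemblance to A makes the fitted activation roughly a(t) + k·u(t), where k describes the misassigned share. Subtracting the first treated frame leaves an error of k[u(t) − u(0)]. Pooling makes this positive, while drainage or consumption makes it negative.

If U differs in shape from A, fitting both can remove that term. We therefore measure each where it dominates: U on skin just after dosing, and A on a maximally activated nodule. Both measurements include autofluorescence, which we subtract. The pre-dose image gives T and S at identical settings.

Amounts cannot be negative, so we fit this fixed library with nonnegative weights. Regional activation is then [Σa(t) − Σa(pre-dose)]/area, further divided by volume if that varies.

The required shape difference has limited experimental support. Verify that it exceeds replicate variation, and use an inhibitor to confirm that a reflects enzyme action.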